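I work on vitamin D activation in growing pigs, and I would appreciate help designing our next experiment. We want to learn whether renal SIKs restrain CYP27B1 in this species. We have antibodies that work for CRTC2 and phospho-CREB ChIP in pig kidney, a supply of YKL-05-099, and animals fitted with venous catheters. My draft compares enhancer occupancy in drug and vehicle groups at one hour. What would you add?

Use those catheters for a hormone time course, and add a second SIK inhibitor with a different scaffold. In mice, your compound can push up parathyroid hormone (PTH), with enhancer phospho-CREB rivaling the response to PTH itself. Your two groups could not distinguish that from a local kidney effect. Even the mouse literature is mixed, so the pigs need their own check.

Draw blood before dosing and at 0.5, 1, 3, 6 and 24 hours. Assay PTH, which activates the gene, and FGF23, which suppresses it, whatever the calcium and phosphate show. Try SK-124 as the comparator, keeping it if PTH stays level and CRTC2 is recruited.

Then compare both drugs, their vehicles and PTH at separately piloted harvest times, since the hormone's chromatin signal may fade within an hour. Divide each normalized enhancer signal by its vehicle value and review the underlying counts.

Shared responses probably reflect SIK inhibition. Responses restricted to animals with high PTH are probably secondary, and should disappear when you block its receptor.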